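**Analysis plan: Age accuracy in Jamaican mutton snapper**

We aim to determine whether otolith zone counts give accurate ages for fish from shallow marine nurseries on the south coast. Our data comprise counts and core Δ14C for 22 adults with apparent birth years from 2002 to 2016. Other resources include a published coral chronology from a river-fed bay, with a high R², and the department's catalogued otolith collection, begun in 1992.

We will first measure Δ14C in 28 archived adult otolith edges spanning sites and decades, regress it on formation midpoint, and compare level and slope with the coral over shared years. Neither R² nor river influence establishes whether that coral lies above or below local fish.

The age bias from matching it will be calculated as −(coral minus edge Δ14C)/|slope|. An excess near 5‰ would make counts about two years too low appear correct.

Counts will therefore be judged against the edge regression, and considered supported if no shift of one to three years either way reduces the summed squared residuals.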